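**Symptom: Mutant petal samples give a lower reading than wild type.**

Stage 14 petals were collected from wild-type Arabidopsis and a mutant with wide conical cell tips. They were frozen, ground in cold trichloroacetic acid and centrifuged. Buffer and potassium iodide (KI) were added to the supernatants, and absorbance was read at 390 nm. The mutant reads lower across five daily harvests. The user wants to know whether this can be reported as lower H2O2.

The usual approach is to read H2O2 alone, which falls short when living buds receive KI for days. That treatment can raise the superoxide signal in mature petals, so phenotypes cannot be assigned solely to H2O2 loss. Labs report mixed results, and anyone dosing buds should check by comparing dihydroethidium staining in mock and KI petals.

Here, KI first met the samples after acid extraction. It is a detection reagent, and no living tissue remained to adjust its superoxide level. No extra stain is needed on its account, so proceed normally.

1. Prepare H2O2 standards in the same acid, buffer and KI mixture.
2. Incubate standards and samples in the dark for equal times.
3. Correct for the reagent blank and for each extract's absorbance without KI.
4. Convert absorbance using the standard curve, and normalize to fresh mass.
5. Confirm that added H2O2 is recovered similarly from both genotypes.

If the difference remains across biological replicates, report lower extractable H2O2 in the mutant petals.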